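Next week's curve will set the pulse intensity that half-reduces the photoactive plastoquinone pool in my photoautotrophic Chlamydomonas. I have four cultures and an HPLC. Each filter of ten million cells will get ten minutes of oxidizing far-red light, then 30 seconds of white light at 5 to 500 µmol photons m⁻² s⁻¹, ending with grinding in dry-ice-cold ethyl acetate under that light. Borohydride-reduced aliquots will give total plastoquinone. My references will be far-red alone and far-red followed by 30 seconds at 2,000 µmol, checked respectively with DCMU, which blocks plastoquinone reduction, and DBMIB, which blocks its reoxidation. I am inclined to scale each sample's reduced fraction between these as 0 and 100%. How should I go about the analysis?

Much of a cell's plastoquinone lies outside the photosynthetic chain, so the raw reduced fraction will not run from zero to one. If that inactive portion stays constant, though, it adds the same offset to samples and references. Subtracting the far-red value removes it, and dividing by the span between references isolates the photoactive pool. Exchange with storage pools is slow relative to a 30-second pulse, while the borohydride totals correct for differences in recovery between filters.

The scale would still be wrong if the references fell short of the true extremes. Chlamydomonas can reduce plastoquinone from stromal donors, which might oppose oxidation, but these cells have no acetate feeding that route, and ten minutes of far-red keeps photosystem I drawing electrons out. DCMU will reveal any residual input from photosystem II. At the other end, 2,000 µmol drives hundreds of excitations per second at each photosystem II, against only several plastoquinones per centre. Thirty seconds is ample unless outflow keeps pace, which is exactly what DBMIB tests.

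Sampling could spoil things because the pool turns over in well under a second in bright light, so even a short dark interval would shift it. Here the light stays on during grinding, and cold solvent stops the enzymes. Shading should also be modest. Ten million cells contain a few tens of micrograms of chlorophyll, which spread over a filter is less per area than a typical leaf, and every filter carries the same load.

None of these concerns gives us reason to change the design, and we can be fairly confident in the proposed scaling. For each culture, we subtract its far-red fraction from each sample, divide by its high-light minus far-red difference, and plot the percentage against intensity. We then read off where each curve crosses 50% and report the mean and spread of the four crossings as the half-reducing intensity for this pulse.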